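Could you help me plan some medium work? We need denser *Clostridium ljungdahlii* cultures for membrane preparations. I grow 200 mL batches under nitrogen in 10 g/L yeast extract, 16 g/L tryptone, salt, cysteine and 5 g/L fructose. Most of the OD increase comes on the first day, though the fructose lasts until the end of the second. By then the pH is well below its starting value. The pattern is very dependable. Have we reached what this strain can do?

Most people would add buffer or more yeast extract. However, your recipe is probably short of iron, which buffer cannot fix and richer broth tends only to postpone. Without enough iron, cells keep fermenting but build little biomass, just as you describe.

1. Start with a direct test. From a single preculture, inoculate your present medium with and without 5.6 mg/L iron(II) sulfate heptahydrate (20 µM). Include iron(II) chloride at 20 µM to exclude a sulfate effect.
2. Add a fructose-free flask, avoiding carryover, to show growth on the broth alone.
3. Measure OD and fructose every few hours, and plot the consumption rate. A plateau with sugar remaining that disappears with iron confirms the diagnosis.
4. If the plateau merely comes later, titrate the iron upwards. If it is unchanged, try other nutrients individually, then pH and product inhibition.
5. Set your harvest once consumption accelerates until the sugar is gone.

Plan provisionally on at least half again as many cells in about half the time. The gain is not well established across ingredient lots, so repeat the comparison when yours change.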